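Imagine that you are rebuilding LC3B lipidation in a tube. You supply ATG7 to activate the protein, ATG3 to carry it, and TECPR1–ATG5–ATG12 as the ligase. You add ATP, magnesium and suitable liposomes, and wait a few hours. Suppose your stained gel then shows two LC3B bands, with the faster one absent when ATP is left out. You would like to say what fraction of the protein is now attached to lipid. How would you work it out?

Most of you would divide the faster band by the total, and your answer would be too high. That band can hold two things. One is lipidated LC3B-II. The other is soluble LC3B that has been altered in a reaction needing ATG7 and ATP, but neither ATG3 nor membranes. It might be AMPylated, though that has not been demonstrated directly.

Now think about your control. Without ATP you make neither product, so an empty position cannot distinguish them. Leave out ATG3 instead, and lipidation stops while the soluble band survives. Always run both controls, and compare them at your longest incubation.

If that surviving band overlaps LC3B-II, use the fact that only the lipidated protein is anchored to something you can spin down. Pellet the liposomes while they are intact, before detergent or sample buffer. Collect all the supernatant, equalize the two volumes and load the same volume of each.

Divide the fast band in the pellet by all the LC3B in both lanes. Do likewise for the tube lacking ATG3, subtract that background, and you have the fraction to report.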